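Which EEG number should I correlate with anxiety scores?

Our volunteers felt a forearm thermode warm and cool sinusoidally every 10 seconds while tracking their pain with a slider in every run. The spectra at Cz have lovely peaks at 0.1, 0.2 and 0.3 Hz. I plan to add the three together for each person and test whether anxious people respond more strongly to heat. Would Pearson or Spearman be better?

Continuously rating such a slow stimulus can itself add harmonic peaks while barely changing the fundamental. Either correlation could therefore link anxiety to slider use.

Use 0.1 Hz alone. Remove brief repeating evoked responses, Fourier transform whole cycles, and average log power across trials. Subtract the mean of the two adjacent unpadded bins from the 0.1 Hz value. Correlate only if scores exceed zero across volunteers and intertrial phase coherence beats chance. Spearman suits a monotonic relationship.

Without slider-free runs, call the result provisional and report the harmonics separately as possibly task-related.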